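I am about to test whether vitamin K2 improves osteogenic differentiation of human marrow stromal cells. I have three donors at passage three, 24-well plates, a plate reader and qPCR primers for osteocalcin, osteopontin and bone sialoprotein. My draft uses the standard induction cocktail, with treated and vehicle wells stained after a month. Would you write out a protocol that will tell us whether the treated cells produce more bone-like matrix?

The most important change is to remove β-glycerophosphate from the cocktail and give a known phosphate dose. Its breakdown differs among donors and speeds up as cultures mature, while every medium change clears what has accumulated. If your treatment affects alkaline phosphatase, it could change the dose as well.

**Prepare the medium.** Bring 0.3 M dibasic sodium phosphate to pH 7.4 with 0.3 M monobasic, expecting proportions near 4:1, and sterilize by filtration. Use 1 mL per 100 mL of low-glucose DMEM containing 10% serum. That contributes 3 mM, making about 4 mM in all. Supplement with dexamethasone at 100 nM, ascorbate-2-phosphate at 50 µM and HEPES at 20 mM. Resist adding more phosphate, because heavier deposits can be worse mineral.

**Run the cultures.** Grow cells to confluence in gelatin-coated wells, then induce for 28 days with two feeds and one fresh batch of medium each week. In both arms, reserve induced RNA wells that receive no added phosphate. At moderate doses, phosphate tends to raise osteocalcin and osteopontin and lower bone sialoprotein, so you need that baseline.

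**Measure the deposit.** Use Tris-buffered saline for washing and fixation, keeping phosphate buffers away. Scrape each layer into 1 M hydrochloric acid, hold it at 37 °C for 48 hours, and spin out the debris. Assay the supernatant with o-cresolphthalein complexone for calcium and malachite green for phosphate.

**Interpret it.** Present both quantities alongside their molar quotient. More mineral with Ca/P near 1.63 supports your hypothesis. A quotient approaching 1 points to nonspecific precipitation, which neither staining nor infrared analysis dependably reveals. The extract includes ions bound to protein, so confirm the phase by X-ray diffraction.

Support for this recipe is limited, and outcomes in other hands are inconsistent. Check your own ratios, and sample used medium to establish that both arms really see the same steady phosphate.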